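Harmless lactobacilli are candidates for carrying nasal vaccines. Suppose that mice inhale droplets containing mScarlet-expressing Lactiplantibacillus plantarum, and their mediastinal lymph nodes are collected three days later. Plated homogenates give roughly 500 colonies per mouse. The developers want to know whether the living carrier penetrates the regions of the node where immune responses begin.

A yield of this size is compatible with almost no penetration. Bacteria held on the capsule or in adjoining lymphatic vessels survive careful dissection and can account for up to about a thousand colonies. Evidence for that magnitude is sparse, so each carrier needs its own anatomical check.

Run an imaging group beside the culture group. Collect its nodes with adjoining tissue, and give them 24 hours in 4% paraformaldehyde followed by 24 hours in 30% sucrose, both at 4°C. Cut 10 µm longitudinal cryosections at several levels. With 500 bacteria, examining a tenth of the tissue should reveal about 50. Label B220, CD3 and nuclei, and set background using mice given a nonfluorescent carrier.

The decisive step is a complete census of each section, tiled at about 40× out to its margins. Record each intact bacterium under surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone, and give each mouse's proportion in the two zones. When cultures are positive, bacteria within these zones support live delivery on day three, whereas a purely peripheral distribution establishes only drainage.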